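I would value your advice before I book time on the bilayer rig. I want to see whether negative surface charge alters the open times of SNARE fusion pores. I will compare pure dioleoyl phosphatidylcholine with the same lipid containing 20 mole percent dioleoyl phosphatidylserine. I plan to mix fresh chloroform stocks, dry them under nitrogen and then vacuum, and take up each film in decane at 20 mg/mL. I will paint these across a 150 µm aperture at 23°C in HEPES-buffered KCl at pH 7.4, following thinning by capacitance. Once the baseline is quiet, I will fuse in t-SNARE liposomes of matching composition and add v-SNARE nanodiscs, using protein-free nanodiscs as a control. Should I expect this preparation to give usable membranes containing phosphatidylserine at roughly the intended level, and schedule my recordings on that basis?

Phosphatidylserine could go missing between the stock bottle and the bilayer without your capacitance trace warning you, because capacitance reflects area and thickness and says almost nothing about charge. A membrane of pure phosphatidylcholine would thin just as convincingly. Your confidence in the composition therefore has to come from the preparation.

The likeliest place for a loss is redissolving the film, since a charged lipid on its own can be reluctant to enter an alkane. Yours, though, is a minor component, mixed beforehand in chloroform with four times as much phosphatidylcholine, and the two should disperse together in decane. Both have dioleoyl chains and are far above their melting transitions at 23°C, so neither should crystallise out. Fresh stocks limit oxidation, and the vacuum step removes chloroform that might destabilise the film.

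Could the lipids sort once painted? The bilayer exchanges material with the thick rim of solvent around it, so its composition need not be exactly that of the solution. But these lipids mix well, and I see no strong force that would exclude one of them. Calcium can cluster phosphatidylserine, but your buffer contains no added divalent ions. At pH 7.4 the headgroup carries its net negative charge, which KCl screens in part without removing the lipid. The t-SNARE liposomes match the membrane, so their fusion will not dilute it either.

Retained decane does affect membrane mechanics and may influence absolute pore lifetimes. It is present in both conditions, however, and gives no particular reason to expect a shortage of phosphatidylserine. Your concentration and aperture are conventional for painted membranes, while the quiet baseline and protein-free nanodiscs will help distinguish leaks from SNARE-dependent openings. Some membranes will break or fail to thin, as in any bilayer work.

I would expect usable membranes with roughly the intended phosphatidylserine content. I am confident of a substantial charge difference, though less so of precisely 20 mole percent, which your comparison does not require. Book the rig and prepare the lipids as you have described.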